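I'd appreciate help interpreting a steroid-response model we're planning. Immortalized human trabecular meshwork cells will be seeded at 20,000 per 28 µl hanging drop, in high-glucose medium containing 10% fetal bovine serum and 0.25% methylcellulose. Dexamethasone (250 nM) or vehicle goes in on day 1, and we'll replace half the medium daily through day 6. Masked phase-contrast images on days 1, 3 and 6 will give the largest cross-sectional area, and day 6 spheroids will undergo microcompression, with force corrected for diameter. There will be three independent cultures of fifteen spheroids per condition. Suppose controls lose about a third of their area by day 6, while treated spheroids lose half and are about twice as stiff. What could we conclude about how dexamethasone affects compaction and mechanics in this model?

Your area measurement reflects both how much material stays in the spheroid and how tightly it packs. For roughly spherical aggregates starting at equal size, controls would retain about 54% of their volume and treated spheroids about 35%. Cells could die, or be shed and removed during feeding, so some of that difference could be cell number. Explaining all of it would take about a third fewer cells. Dexamethasone at 250 nM is not normally that toxic to meshwork cells, and proliferation is usually restrained in dense aggregates. Cell loss alone would also not readily explain doubled stiffness. DNA content per spheroid would show how much it contributes.

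The drug itself leaves with each medium exchange. Without replenishment it would fall to about 8 nM after five exchanges, but with 250 nM in the replacement medium, exposure stays essentially steady.

Finally, compression force depends on size as well as material. At equal fractional compression it scales roughly with diameter squared, so dividing by diameter leaves some size dependence. Treated spheroids would be only about 13% narrower, however, and that residual would slightly understate their stiffening. It could not create a twofold increase.

You could reasonably conclude that dexamethasone produces smaller, stiffer spheroids, most likely through enhanced compaction, with roughly twice the apparent stiffness at day 6. That is a property of the whole aggregate. These measurements would not separate cell contraction, closer packing and matrix deposition, or establish a change in outflow resistance.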